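Bacteriologists tend to trust that whatever protease removes from whole cells was on the outside. Leaky cells lose soluble internal proteins too, while an anchored control can persist, possibly because it is sheltered. Surface display is then overstated.

Similarly, making rice leaves transparent can cost them their fluorescent protein signal, possibly because fixation didn't reach far enough. Well-preserved anatomy hides an undercount. The mechanisms differ, but both treatments take more than intended.

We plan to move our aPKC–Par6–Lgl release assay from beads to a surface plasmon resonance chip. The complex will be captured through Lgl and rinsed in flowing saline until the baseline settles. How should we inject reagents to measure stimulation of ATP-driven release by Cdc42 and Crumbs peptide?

Prolonged rinsing can carry off weakly bound components unnoticed. A steady baseline, like the anchored control or intact leaf, vouches only for the bulk, and the kinase's ADP may be gone. On beads, the complex acts mostly nucleotide-free, so ATP alone rapidly dissociates it, bypassing the ADP departure that the regulators apparently accelerate. Suspect that a chip will understate their effect too, and test by restoring the stalled state.

1. Cool to 16 °C and supply 10 µM ADP with 10 mM MgCl2, trying 15 minutes.
2. Because flow would remove it again, keep Mg-ADP in every later solution.
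3. Inject 100 µM ATP, with or without regulators, over freshly captured complex.
4. Compare with ADP-free runs. Loading should suppress release by ATP alone, and regulators should restore it.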